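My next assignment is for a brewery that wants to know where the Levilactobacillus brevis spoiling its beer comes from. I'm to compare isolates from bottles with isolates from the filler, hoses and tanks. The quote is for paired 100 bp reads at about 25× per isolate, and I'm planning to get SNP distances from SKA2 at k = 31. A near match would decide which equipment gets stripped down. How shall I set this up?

I should choose a lower `--min-count` from these reads before calculating any distances. My k-mer coverage will average 25 × 70/100 = 17.5 at best, before quality filtering, and the default count of 5 removes real split k-mers when coverage is that thin. Lost SNPs could make an innocent hose match the bottles.

The effect is known from simulated 20× reads of pneumococcus and M. tuberculosis, where most SNPs vanish at 5 and about 90% are found at 3. With another species and shorter reads, I'll let my own counts supply the number.

I'll run `ska cov` at k = 31 on the shallowest isolates and take a candidate from the fitted cutoff or the trough after the error peak. Then I'll build a few at both settings and compare distances, missing sites and `ska nk` totals. Totals beyond genome size will send me looking for errors or contamination, and persistently low ones will mean more reads or mapping. If missing sites shrink and totals approach genome size, I'll rebuild everything at the lower count and trace the source from that.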